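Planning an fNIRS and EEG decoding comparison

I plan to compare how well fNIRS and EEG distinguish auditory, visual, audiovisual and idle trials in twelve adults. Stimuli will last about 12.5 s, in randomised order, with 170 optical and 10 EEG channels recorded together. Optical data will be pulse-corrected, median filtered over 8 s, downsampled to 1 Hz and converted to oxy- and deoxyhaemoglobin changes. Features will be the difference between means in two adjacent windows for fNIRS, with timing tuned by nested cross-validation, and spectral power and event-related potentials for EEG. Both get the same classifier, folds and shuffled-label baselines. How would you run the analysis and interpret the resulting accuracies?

If this comparison misled you despite clean shuffled baselines, the likeliest cause would be a non-neural signal that follows the true labels, such as eye movements in EEG or scalp blood flow in fNIRS. Shuffling removes those associations along with the neural ones. However, four-way decoding should have strong sensory signals to draw on, so I wouldn't expect artefacts to dominate. Remove ocular components and check that informative channels lie over temporal and occipital cortex.

The optical smoothing is a smaller worry. An 8 s median filter largely preserves a response to 12.5 s of stimulation, and nested tuning accommodates its delay without leakage. Randomised order makes carryover mainly noise, although roughly 20 s of rest would help.

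I would run it as planned, keeping whole trials together and fitting scaling, feature selection and regularisation within training folds. Report balanced accuracy against the shuffled baseline, near 25%, with confusion matrices and paired differences across your twelve participants. Expect both methods to beat chance, with most confusion between conditions sharing a sense. Any advantage is a fair result for these two setups, with 170 and 10 channels, and should be described that way.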